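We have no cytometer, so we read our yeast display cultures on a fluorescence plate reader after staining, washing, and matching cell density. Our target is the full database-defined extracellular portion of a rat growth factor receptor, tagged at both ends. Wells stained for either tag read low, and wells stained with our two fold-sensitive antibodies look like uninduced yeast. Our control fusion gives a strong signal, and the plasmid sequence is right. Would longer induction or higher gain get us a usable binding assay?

Check the ends of the insert before adjusting either. Databases define the extracellular portion by its position relative to the membrane, and its last dozen or so residues may be hydrophobic and outside the folded domain. Including them can greatly reduce both tag signals and all but erase fold-sensitive binding. Keeping the native signal peptide is harmful too. The likely cause is retention of aggregated fusion inside the yeast, which higher gain cannot correct.

1. Compare both ends with a structure prediction, and confirm that only the vector's leader is present.
2. Make a version lacking each suspect segment. Exon junctions are useful candidate cuts, but keep structural cysteines and the epitopes you need.
3. Induce every version on three separate occasions, and set the gain with your control fusion.
4. For all four stains, subtract the uninduced reading and divide by the trimmed construct's value.
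5. Continue with the version giving the best binding and display.

Recovery of both tags implicates the boundary. Binding may recover only partly if the domain is also unstable. This effect is established for just one protein, so let your own comparison decide.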